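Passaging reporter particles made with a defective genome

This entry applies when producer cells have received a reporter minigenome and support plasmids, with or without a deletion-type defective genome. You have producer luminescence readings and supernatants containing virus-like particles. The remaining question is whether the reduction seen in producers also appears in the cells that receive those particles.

Target luminescence depends on both the minigenome delivered and the nucleoprotein (NP) and polymerase (L) available to copy it. In the Tacaribe system, overexpressing these helpers brightens targets but largely conceals interference, probably by easing competition.

1. Verify that halving producer NP and L lowers signal, and use a minigenome near natural segment length. Excess machinery or a short reporter can obscure inhibition.
2. **Use untransfected targets for the primary result.** Obtain sensitivity from nanoluciferase, which adds no replication machinery.
3. Put the same supernatants on helper-transfected targets. Evidence for masking comes from one system, so check yours.
4. Divide defective-genome signal by control signal within each set. Masking gives a ratio below one only without helpers.
5. Require the untransfected control to exceed background from producers lacking L and to decline on dilution, showing that it tracks input. If helpers are essential, scale them by well area, titrate and retest dilution.
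6. Measure both RNAs in particles to assess packaging. Attributing any loss to continued competition also requires a comparison with matched minigenome input.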